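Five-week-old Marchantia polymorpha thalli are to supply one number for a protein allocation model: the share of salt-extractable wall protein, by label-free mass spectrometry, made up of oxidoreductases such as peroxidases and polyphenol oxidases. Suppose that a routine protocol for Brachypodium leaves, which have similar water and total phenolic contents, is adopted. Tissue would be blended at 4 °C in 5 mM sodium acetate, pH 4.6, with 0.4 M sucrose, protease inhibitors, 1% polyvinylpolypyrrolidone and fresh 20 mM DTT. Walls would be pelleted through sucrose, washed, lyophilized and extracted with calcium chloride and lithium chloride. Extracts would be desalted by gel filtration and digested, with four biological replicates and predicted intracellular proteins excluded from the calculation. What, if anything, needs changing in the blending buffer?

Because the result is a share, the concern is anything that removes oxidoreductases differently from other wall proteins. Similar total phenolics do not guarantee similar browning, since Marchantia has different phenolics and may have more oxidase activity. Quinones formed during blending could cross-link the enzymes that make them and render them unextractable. Since polyvinylpolypyrrolidone captures only some phenolics, the deciding issue is whether DTT can intercept the remaining oxidation in so acidic a buffer. It performs best above pH 7, and at pH 4.6 fewer than one in ten thousand of its thiols is in the reactive, ionized state. Doubling the dose would leave that weakness largely intact, while raising the pH could disturb the ionic binding that holds the target proteins on the wall. A reductant that works in acid, such as TCEP, avoids both difficulties.

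Chemistry identifies this vulnerability but cannot predict its severity in a particular plant. That has been observed experimentally: five-week-old Marchantia tends to brown severely with DTT as the only reductant, stays dark after gel filtration, and is much paler if TCEP is included from the start. Wall-retained phenolics and abundant oxidases are suspected causes. Evidence for better protein recovery is thin, but washing cannot undo covalent damage, so prevention is the sensible choice.

Supplement the blending buffer with 10 mM TCEP just before use, keeping the 20 mM DTT and other components. Correct the pH to 4.6 afterwards, since the hydrochloride is strongly acidic. One small parallel blend without TCEP will reveal how much browning it prevents.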